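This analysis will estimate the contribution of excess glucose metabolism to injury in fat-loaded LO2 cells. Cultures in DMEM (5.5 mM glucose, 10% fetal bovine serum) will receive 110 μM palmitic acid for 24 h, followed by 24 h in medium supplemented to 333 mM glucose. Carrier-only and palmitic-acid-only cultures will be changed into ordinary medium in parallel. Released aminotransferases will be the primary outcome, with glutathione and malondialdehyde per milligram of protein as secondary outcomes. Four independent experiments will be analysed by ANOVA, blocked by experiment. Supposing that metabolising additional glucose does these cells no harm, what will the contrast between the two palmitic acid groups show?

The glucose-supplemented group will almost certainly show substantially more injury than the palmitic-acid-only group, even if metabolising the extra glucose is harmless. Raising glucose from 5.5 to 333 mM adds roughly 330 mOsm per litre, about doubling the osmolarity of the medium. An abrupt increase of that size, maintained for 24 h, will shrink the cells, arrest growth and probably kill many of them.

Released aminotransferases should therefore rise. Glutathione will probably fall and malondialdehyde rise, although extensive cell loss will make values per milligram of protein harder to interpret. This is the same pattern that would be expected from metabolic glucose toxicity. Both comparison groups remain in isotonic medium, so neither shares the osmotic stress, and blocking by experiment cannot separate it from metabolism. A significant contrast will be read only as injury caused by the 333 mM medium.

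Before starting, we will check whether 33.3 mM, a conventional high-glucose concentration, was intended. We will use about that concentration and add a palmitic acid group receiving 5.5 mM glucose plus 27.8 mM mannitol, confirming the match by osmometry. Matching mannitol to 333 mM would be less useful, because severe injury in both groups could conceal a metabolic contribution. The estimate of interest will then be high glucose against the osmotic control, and that difference should be near zero if additional glucose metabolism does no harm.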